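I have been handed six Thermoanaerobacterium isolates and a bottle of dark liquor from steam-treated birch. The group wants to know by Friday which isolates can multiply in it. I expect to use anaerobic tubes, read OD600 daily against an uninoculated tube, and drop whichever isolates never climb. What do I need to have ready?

I need a centrifuge. Clostridium thermocellum can fade poplar hydrolysate to below its blank, judging by negative readings and appearance rather than measured color, and fading can mask growth. For birch, I will assume neither fading nor a matching blank. For flat tubes, I will promptly compare culture and blank supernatants against water, excluding air. For paler or negative tubes, I will try whole-sample OD600 minus its own supernatant's from time zero, a correction untested here, treating blanks likewise. I will keep every isolate that climbs strongly or shows a corrected rise backed by cell counts.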